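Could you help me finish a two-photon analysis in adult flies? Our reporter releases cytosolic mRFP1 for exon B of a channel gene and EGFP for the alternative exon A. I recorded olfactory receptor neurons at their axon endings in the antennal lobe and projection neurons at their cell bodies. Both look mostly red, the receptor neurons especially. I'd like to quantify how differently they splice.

A quick comparison could credit cell type with a difference caused by location. Soluble reporters can exaggerate the dominant exon in terminals relative to somata, although the evidence covers one gene in larvae. First, image receptor neuron somata and compare somata with somata. Then build the reversed color assignment and image both compartments. Within each, multiply the two constructs' B-signal/A-signal ratios and take the square root to get calibrated B:A. If terminals shift toward the same exon in both constructs, the shift is exon-linked. Shifting toward the same color indicates an artifact.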